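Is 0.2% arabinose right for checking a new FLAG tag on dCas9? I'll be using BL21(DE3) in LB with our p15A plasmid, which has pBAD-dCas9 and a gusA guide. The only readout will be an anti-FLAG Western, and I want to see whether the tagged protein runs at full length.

Westerns show robust dCas9 from this construct only with arabinose, so yes. The time to omit it is when you score guides by GusA activity, because 0.2% lowers that readout by itself and good guides work uninduced. You're looking only at band size, which low GusA activity cannot confound.

Grow to mid-log phase, keep an uninduced aliquot for comparison, and induce the rest with 0.2% arabinose. Harvest after your usual expression period, load equal cell amounts, and look for the full-length band.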